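A resurgent current through the sodium channel Nav1.9 peaks within a few milliseconds. Another current builds afterwards, probably as inactivated channels recover and open again. Software that simply picks the maximum can report the first when only the second exists.

In nanoparticle work, citric acid can eat away iron oxide cores while leaving their iron in the fluid. Elemental analysis then reports more particle than remains. Neither reading distinguishes its target from the company it keeps, so both run high.

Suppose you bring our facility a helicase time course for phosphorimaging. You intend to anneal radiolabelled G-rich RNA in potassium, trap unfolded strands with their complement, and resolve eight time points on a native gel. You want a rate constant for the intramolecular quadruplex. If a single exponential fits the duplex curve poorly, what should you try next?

We would first ask what feeds that curve, since a sum cannot be read as one of its terms. Duplex is your maximum current or total iron, and the uninvited contribution comes from intermolecular quadruplexes. It can amount to the entire signal, so even an improved fit might assign a rate to a fold that never opens. Unlike the currents, these sources cannot be identified by timing alone.

Scan the full lanes, including a duplex marker and protein-free RNA annealed in potassium and in lithium. Lithium should reduce the slow intermolecular band. Divide every band by its lane total, and check whether the intramolecular fraction drops more than with trap alone. If so, fit that fraction to c + A·exp(−kt), reporting the apparent rate and starting abundance. If it stays level, report no detectable intramolecular unfolding.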